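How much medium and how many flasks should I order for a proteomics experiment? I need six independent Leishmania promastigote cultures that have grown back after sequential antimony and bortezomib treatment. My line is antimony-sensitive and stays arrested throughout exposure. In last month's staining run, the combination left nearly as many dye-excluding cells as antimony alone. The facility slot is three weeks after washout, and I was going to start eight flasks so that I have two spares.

Eight could leave you well short. Arrested cells can exclude dye without ever dividing again, so your order depends on p, the fraction of cultures that actually regrow within three weeks. Estimate it by following washed pilot cultures on your exact schedule, then choose n so that P[Binomial(n, p) ≥ 6] meets your required confidence.

Without a pilot, provisionally use 20–25%, which rests on thin evidence. At p = 0.25, start 35 flasks for 90% confidence or 40 for 95%. Starting 24 succeeds only slightly more than half the time. Recalculate with lower p before ordering.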